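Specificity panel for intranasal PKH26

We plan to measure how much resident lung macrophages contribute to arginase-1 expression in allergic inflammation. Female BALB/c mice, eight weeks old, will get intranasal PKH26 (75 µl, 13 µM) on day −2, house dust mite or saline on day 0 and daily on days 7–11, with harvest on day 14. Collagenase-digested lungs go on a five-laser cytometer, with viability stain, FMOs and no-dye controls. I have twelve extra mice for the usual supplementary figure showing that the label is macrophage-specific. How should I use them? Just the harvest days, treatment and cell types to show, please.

The choice depends on what could make a PKH26-positive cell on day 14 something other than a macrophage that was there on day −2. Dilution by division is a minor worry, since alveolar macrophages start very bright and turn over slowly enough to remain detectable over sixteen days. Their autofluorescence, and that of eosinophils, is covered by your no-dye controls. Initial uptake by epithelium or airway dendritic cells is possible, but a baseline harvest settles that, and also shows whether interstitial macrophages are reached at all.

What a baseline cannot test is uptake by cells that have yet to arrive. Your first mite dose comes only two days after the dye, when leftover aggregates may still be available to incoming neutrophils and monocytes. During the later challenges, recruited phagocytes can also eat dying labeled macrophages and inherit their membrane dye. An uninflamed lung could therefore look perfectly specific simply because it contains few competing phagocytes. Since recruited macrophages can express plenty of arginase-1, either route would inflate your resident contribution.

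Looking only on day 14 would not resolve this, because by then some newcomers may have gained CD11c and Siglec-F and drifted into the resident gate. They are easiest to catch just after entry, while still high for CD11b and Ly6C. Your main cohort already supplies the endpoint comparison with saline, so the spare animals are better spent earlier.

Give all twelve the dye, then harvest four on day 0 without allergen, four on day 1 after the first mite dose, and four on day 9 on the full mite schedule. Show PKH26 in resident alveolar macrophages, CD11b-high macrophages, monocytes, neutrophils, eosinophils, dendritic cells and epithelium, beside the same gates from day 14. I expect a clean baseline, but consider pickup during inflammation likely enough to justify those eight mice. Set the resident gate above whatever signal the recruited cells acquire.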